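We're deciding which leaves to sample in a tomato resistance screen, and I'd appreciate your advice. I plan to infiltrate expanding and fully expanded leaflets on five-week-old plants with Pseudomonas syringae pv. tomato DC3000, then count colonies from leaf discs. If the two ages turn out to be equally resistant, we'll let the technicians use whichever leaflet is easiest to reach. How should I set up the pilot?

A virulent strain can reach the same count in leaves that differ in resistance. In Arabidopsis Col-0, DC3000 can grow similarly at both ages while its coronatine-deficient mutant grows more in young leaves. Even there, findings vary from lab to lab, so treat it as something to check for in tomato.

Run an existing coronatine-deficient mutant alongside its wild-type parent, taking both leaflet ages from the same plants. Infiltrate the strains separately. The Arabidopsis conditions, OD600 0.0002 in 10 mM MgCl₂ with counts at day zero and 48 hours, are a starting point. Correct your delivery if starting counts differ.

For each strain, calculate mean log₁₀ CFU/cm² in young leaflets minus that in mature ones, with a confidence interval, then test the age × strain interaction. A clearly larger mutant gap shows that wild type understates the age difference, though not why, and you should keep both strains. If neither shows a gap, report no detectable difference with the intervals, repeating if they're too wide to tell. If either shows a clear gap, fix one leaflet age for the screen.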